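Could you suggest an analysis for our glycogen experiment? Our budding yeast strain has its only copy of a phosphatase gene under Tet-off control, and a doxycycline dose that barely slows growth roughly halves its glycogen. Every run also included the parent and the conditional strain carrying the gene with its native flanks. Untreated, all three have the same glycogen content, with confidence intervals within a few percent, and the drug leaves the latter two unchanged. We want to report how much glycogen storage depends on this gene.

You can base the result on the conditional strain with and without doxycycline.

That comparison misleads when replacing the promoter has already impaired the trait, because the drug then reveals only whatever function was left to lose. Growth and transcript measurements cannot settle the matter. You have measured glycogen itself, though, and the untreated strain matches both the parent and the complemented strain within narrow limits. There is no meaningful baseline defect to account for.

Normalize each glycogen reading to biomass, using samples harvested at the same growth stage. Divide the treated value by the untreated value for each independent culture. Average the logarithms of those ratios, calculate a confidence interval, and convert back to a ratio. No drug correction is needed, since the parent does not respond.

Present that ratio as your main result and show the other two strains beside it. You can conclude that lowering the gene's expression removes about half of the stored glycogen, bearing in mind that complete loss of the gene might remove more.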